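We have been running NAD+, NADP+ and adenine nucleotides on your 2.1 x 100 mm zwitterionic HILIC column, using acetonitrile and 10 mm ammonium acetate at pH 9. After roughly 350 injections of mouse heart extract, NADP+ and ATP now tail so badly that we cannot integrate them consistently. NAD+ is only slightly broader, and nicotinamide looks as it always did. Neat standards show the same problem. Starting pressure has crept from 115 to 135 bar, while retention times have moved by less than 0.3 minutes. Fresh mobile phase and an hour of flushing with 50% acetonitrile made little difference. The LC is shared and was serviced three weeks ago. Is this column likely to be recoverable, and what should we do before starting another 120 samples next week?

It is probably recoverable. Selective tailing of phosphorylated compounds suggests metal adsorption, from extract deposits or steel parts fitted during servicing. Matrix fouling comes next, given the pressure rise.

- Inject ATP through a union, then through a known good column. Tailing with both implicates the LC, so replace new steel with PEEK or passivate with the column removed.
- Otherwise, wash your column to waste at half flow with 20 column volumes each of 50% acetonitrile, 100 to 200 mM ammonium acetate and 50% acetonitrile again, within its care limits. Re-equilibrate thoroughly.
- Add 5 µM medronic acid to both eluents to mask metals.

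Before committing samples, fit a fresh guard and check that six pooled extract injections give ATP area variation below 10%. Order a spare column now, ideally PEEK-lined, in case tailing persists.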